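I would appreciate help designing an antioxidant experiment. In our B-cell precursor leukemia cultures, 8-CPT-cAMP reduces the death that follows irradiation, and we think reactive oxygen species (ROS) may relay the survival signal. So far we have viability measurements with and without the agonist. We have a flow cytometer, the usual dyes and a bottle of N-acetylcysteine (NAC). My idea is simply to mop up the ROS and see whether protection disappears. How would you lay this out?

Build the experiment around ascorbate. These cells tolerate NAC and 8-CPT-cAMP separately, but together the two trigger apoptosis with no radiation at all. Expect to lose a third or more of the cells in a day at 10 mM NAC, and most at 30 mM. Protection would seem to vanish whether or not it needed ROS. Lower doses are not known to be safe. Showing that NAC lowers ROS would not help either, because ascorbate also scavenges and does not cause this death.

1. Establish compatibility in unirradiated cells, using vehicle, agonist, scavenger and the combination. The combination is the deciding group. If it kills clearly more than either component, change scavengers, since subtracting the excess cannot restore a meaningful answer. Repeat this whenever you change agonists.
2. Seed at 4 × 10⁵ cells/mL and give the scavenger groups 100 μM ascorbate for one hour.
3. Add 100 μM 8-CPT-cAMP to the agonist groups. After 45 minutes, deliver 10 Gy, keeping an unirradiated copy of all four groups.
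4. Measure ROS with CellROX Green two hours after irradiation. As a control, give 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Make sure ascorbate also suppresses the ROS from your actual treatment, which success against peroxide does not guarantee.
5. Read propidium iodide uptake at 24 hours, looking first at the unirradiated combination.
6. If that group is healthy, calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). Protection is the drop in this value produced by the agonist. Work it out with and without ascorbate.

A fall in both ROS and protection supports your hypothesis, and should be confirmed with another compatible scavenger. Lower ROS with intact protection argues against it, and is a plausible outcome here. Death above the level caused by radiation alone should make you suspect a toxic interaction.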